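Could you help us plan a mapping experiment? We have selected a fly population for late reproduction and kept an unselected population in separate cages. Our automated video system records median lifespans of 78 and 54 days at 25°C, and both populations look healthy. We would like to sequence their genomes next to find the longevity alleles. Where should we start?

Mapping straight away assumes the gap is genetic, but symptomless Nora virus in controls might mimic a 30–60% extension, and 54 days is suspiciously short. The evidence is limited, so check directly. Test every population by RT-qPCR, using flies at least three weeks old. If any is positive, treat embryos from all with 3% bleach for three minutes, then rinse twice in distilled water for one minute each. Recolonize from fresh food, never untested feces. Allow two generations, handle separately, and retest descendants and each aged cohort for reinfection. Map only if the gap persists.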